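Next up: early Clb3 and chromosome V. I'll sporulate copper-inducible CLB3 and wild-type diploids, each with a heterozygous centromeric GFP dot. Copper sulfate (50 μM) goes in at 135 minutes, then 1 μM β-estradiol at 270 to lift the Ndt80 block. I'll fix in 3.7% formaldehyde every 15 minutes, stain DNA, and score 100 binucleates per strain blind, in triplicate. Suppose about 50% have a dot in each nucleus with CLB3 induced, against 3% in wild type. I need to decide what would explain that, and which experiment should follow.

With one homolog marked, a dot in each nucleus means that its sister centromeres have parted. Normal meiosis I leaves both in one nucleus, and recombination rarely separates a centromeric marker in this way.

Fixed cells could be misstaged, since meiosis II cells with poorly resolved nuclei might look binucleate. However, this would have to affect about half the scored cells, against at most 3% in wild type. Meiosis II normally gives four masses, with the marked sisters parting within one half of the cell. Sampling every 15 minutes after synchronized release will also show whether split dots accompany the earliest binucleates. If Clb3 left segregation unchanged, both strains should stay near 3%, so misstaging is an unlikely explanation.

The likeliest reading is that early Clb3 makes sisters segregate in the first division, which requires both attachment to opposite poles and loss of centromeric cohesion. Premature spindle formation could engage kinetochores before monopolin and cohesin protection are established.

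The next experiment should transiently depolymerize microtubules with benomyl or nocodazole during Clb3 induction, wash out at Ndt80 release, and rescore alongside solvent and wild-type controls. A fall toward 3% would implicate premature attachment, whereas persistence despite confirmed depolymerization would favour a more direct Clb3-Cdk effect.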